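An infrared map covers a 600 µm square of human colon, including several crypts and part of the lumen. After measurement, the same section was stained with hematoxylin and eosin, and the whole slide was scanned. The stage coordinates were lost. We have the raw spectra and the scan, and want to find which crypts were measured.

Most people would cluster both images and maximize mutual information, MI = H(X) + H(Y) + Σ p log p, where H is each image's label entropy and p runs over joint label frequencies. But MI rewards any predictable pairing, including mucosa on glass. Windows straddling the section's edge can therefore win, even if background has its own class.

Staining changes tissue's appearance unpredictably, but empty places stay empty. We should constrain only that correspondence.

Label background 0, using low integrated raw absorbance and near-white stain pixels after glass correction. At equal pixel size, run k-means on the rest, with eight spectral and ten color clusters. At each position, let b be the fraction empty in both images and m the fraction empty in exactly one.

Build a preferred table q by multiplying mismatched cells by 1−α and adding the removed αm to b. Tissue–tissue cells stay unchanged. Replacing Σ p log p with Σ p log q adds Σ p log(q/p), giving restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Maximize this with α = 0.25 and one logarithm base, dropping the last term when b = 0. Confirm that m is small and the crypts coincide.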